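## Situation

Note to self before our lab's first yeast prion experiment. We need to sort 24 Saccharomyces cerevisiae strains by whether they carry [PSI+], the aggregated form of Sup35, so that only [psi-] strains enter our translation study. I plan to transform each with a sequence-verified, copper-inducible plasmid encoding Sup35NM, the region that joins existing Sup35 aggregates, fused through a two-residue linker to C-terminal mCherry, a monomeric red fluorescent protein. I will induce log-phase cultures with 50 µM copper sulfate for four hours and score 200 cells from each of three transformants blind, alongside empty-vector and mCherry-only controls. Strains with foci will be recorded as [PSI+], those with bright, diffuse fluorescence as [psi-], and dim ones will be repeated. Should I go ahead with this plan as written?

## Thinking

Your readout assumes that the red signal stays attached to Sup35NM and that the reporter only decorates aggregates already present.

Extra Sup35NM can itself nucleate aggregates, particularly in strains carrying [PIN+]. After four hours, however, I would expect this in a small minority of cells, whereas established [PSI+] should give foci in many. Your 200-cell counts should separate those outcomes. Copper stress is unlikely at this dose, and the mCherry-only control would reveal clumping of the tag. Poor induction is covered by repeating dim strains.

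The fusion junction is harder to dismiss. From what I know of these proteins, the M region is disordered and mCherry begins with a flexible tail, followed by a very protease-resistant barrel. A cut near the junction could therefore release a fully fluorescent protein that cannot join aggregates. I cannot tell whether your two-residue linker creates a vulnerable site, but if it does, a [PSI+] cell could look bright and diffuse, exactly your definition of [psi-].

Would anything in the plan catch that? Sequencing checks only the DNA, all three transformants make the same protein, and the mCherry-only control is supposed to look diffuse. Nothing shows that this construct can produce foci when the prion is present. Cleavage is only a risk, but it would silently admit the very strains you mean to exclude, so I am confident that you should not run the screen as written.

First put the plasmid into a known [PSI+] strain, preferably a weak variant, and its [psi-] counterpart, using your exact induction conditions. Run an anti-mCherry western on those cultures to see whether the protein is mostly full length or near the size of free mCherry, warming the samples gently because boiling can break mCherry at its chromophore. If the pair separates clearly and the fusion is largely intact, screen all 24. Otherwise, switch to an established Sup35NM-GFP reporter that passes the same test before recording any strain as [psi-].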